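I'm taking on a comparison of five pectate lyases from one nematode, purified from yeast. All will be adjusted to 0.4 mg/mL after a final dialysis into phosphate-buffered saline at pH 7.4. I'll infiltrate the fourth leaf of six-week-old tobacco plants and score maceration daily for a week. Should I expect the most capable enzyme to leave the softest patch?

Uneven expression yields would be the obvious concern, but the final concentrations are matched. What remains is that five different proteins get a single test environment. Performance there reflects both ability and distance from each one's preferred conditions. I recall that a drug in an acid-resistant polymer can look excellent in standard simulated gut fluid and release poorly at slightly lower pH, so one test point misjudges it.

The saline is my standard fluid. Even one organism's lyases can have optima from about pH 4 to 9, so I expect those peaking far from 7.4 to be underrated. An enzyme that macerates within hours in acid can merely yellow a leaf in this buffer. I can't yet say which of mine would suffer.

Since the softest patch would partly identify the enzyme best suited to pH 7.4, I'll start with activity profiles, reading polygalacturonate cleavage at 235 nm in overlapping buffers from pH 3.8 to 10. Each protein will be dialyzed to its optimum without phosphate, which precipitates calcium. After rechecking activity and concentration, I'll infiltrate each alongside its final dialysate, with equal calcium, and add a five-hour reading.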